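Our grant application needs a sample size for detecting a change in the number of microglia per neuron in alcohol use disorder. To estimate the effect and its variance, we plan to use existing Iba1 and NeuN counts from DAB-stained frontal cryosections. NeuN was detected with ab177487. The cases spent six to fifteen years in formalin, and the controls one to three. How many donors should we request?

Sample size follows from the ratio, whose denominator equals neurons present times the fraction detected. With ab177487, that fraction can approach zero after roughly five years in formalin, inflating your effect and understating the donors needed. Restain with ab104224 at 1:5,000, which can tolerate about twenty years. Both are monoclonal, so only performance distinguishes them.

Fixation also dims Iba1, NeuN and Nissl, though it may darken GFAP, so the errors need not cancel. Calculate power from duration-matched groups. Because outside experience is mixed, verify detection at both storage extremes first.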